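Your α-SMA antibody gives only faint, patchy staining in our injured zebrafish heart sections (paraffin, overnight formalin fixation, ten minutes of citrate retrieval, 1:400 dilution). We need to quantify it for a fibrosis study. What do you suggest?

I'd strengthen the antigen retrieval first, since ten minutes in citrate may be too little after overnight formalin. Try 10 mM Tris with 1 mM EDTA, pH 9, for 20 minutes at 95 to 98°C, then cool in the buffer for 20 minutes. Use charged slides baked for an hour at 60°C, because wound tissue lifts easily at high pH.

On adjacent sections, compare this with 20 minutes in citrate at pH 6, testing each with primary at 1:100, 1:200 and 1:400 overnight at 4°C. Include a no-primary control for each buffer, and choose sections containing the bulbus arteriosus, whose smooth muscle is a built-in positive control. The pattern will tell you what to do next.

- If both bulbus and wound improve, keep the condition with the best contrast against background.
- If staining remains patchy even within the bulbus, suspect incomplete dewaxing or drying. Use three five-minute changes of fresh xylene and keep sections wet afterwards.
- If everything is evenly faint, try fresh antibody aliquots and polymer HRP detection with a peroxidase block. For fluorescence, a far-red secondary avoids much of the autofluorescence from muscle and blood.
- If the bulbus is strong but the wound is sparse, the stain is probably working. After resection, zebrafish fibroblasts activate with little or no α-SMA induction, so assess activation by in situ hybridisation for postnb or fn1a in tcf21-positive cells. Cryoinjury may differ, so in that model check hearts from about 7 to 14 days after injury.

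If none of these gives a strong bulbus, try cryosections from hearts fixed for one to two hours in 4% paraformaldehyde, or an antibody with demonstrated staining in zebrafish paraffin sections.

Hold off quantifying the present slides, as the threshold would mostly measure staining quality. Once the protocol works, stain all groups together and keep imaging settings fixed. Measure the positive fraction of the wound, blinded, in at least five evenly spaced sections, excluding vessels and reporting one value per fish. Co-label with a fibroblast marker before calling the positive cells myofibroblasts, because other wound cells can express α-SMA. Add AFOG or picrosirius red on neighbouring sections as your main fibrosis measure, since α-SMA alone doesn't measure collagen deposition.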